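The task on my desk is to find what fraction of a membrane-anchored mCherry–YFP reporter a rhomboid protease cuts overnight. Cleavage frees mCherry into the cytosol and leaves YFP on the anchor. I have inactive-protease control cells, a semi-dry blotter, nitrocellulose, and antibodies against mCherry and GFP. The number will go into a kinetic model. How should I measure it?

Any fraction built from product and precursor signals assumes a one-to-one exchange rate between unlike molecules. When one is detected less efficiently, the fraction tilts towards the other, and sharp bands give no warning.

If I simply picked the mCherry antibody, my product would be the free fluorescent protein. Missing much of it would hand the modellers a protease that seems far too slow.

Free mCherry can be severely under-detected, giving cleavage estimates a fifth to a ninth of those from the other side of the cut. This rests on few observations, and nobody has tested the suggestion that transfer is responsible, so I can't borrow a correction.

I'll blot each sample with both antibodies and keep the two fractions separate. With equal loading, I'll also calculate one minus the ratio of intact reporter in active-protease cells to that in control cells. This compares a species with itself, though it needs matched expression, counts other degradation and is imprecise at low cleavage. Finally, I'll permeabilize the plasma membrane and image how much mCherry escapes while the anchored precursor stays. The mCherry ratio goes into the model only if these support it.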